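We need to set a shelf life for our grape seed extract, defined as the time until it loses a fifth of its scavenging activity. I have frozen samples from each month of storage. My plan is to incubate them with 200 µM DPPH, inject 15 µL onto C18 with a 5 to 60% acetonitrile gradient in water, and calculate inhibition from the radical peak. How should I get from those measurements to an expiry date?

Settle the DPPH concentration first, since your aqueous gradient reduces the radical and could erase a 200 µM peak, hiding any ageing. Using your exact method, run DPPH alone at 0.5, 1, 1.5, 2, 2.5 and 3 mM. Find where the area ratio of radical (517 nm) to its earlier-eluting reduced form (330 nm) levels off without detector saturation, and work above that point. Try 2.5 mM, but trust your curve, as columns may differ. Then measure each month's dose–response curve, converting areas to concentrations, and estimate when potency reaches 80% of its initial value.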